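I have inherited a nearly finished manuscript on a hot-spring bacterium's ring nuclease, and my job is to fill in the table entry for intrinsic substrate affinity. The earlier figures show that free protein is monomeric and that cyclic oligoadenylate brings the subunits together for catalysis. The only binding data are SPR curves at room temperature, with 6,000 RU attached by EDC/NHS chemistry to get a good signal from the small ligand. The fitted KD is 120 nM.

I cannot enter that value yet. At this loading, subunits may be close enough to assemble and cleave, and escaping products would look like substrate dissociating. Room temperature is no guarantee, since even sluggish catalysis can outrun a tight binder's off-rate. I might have guessed that stacking would flatter the affinity, but the true KD could be over an order of magnitude lower.

Above all, I need less protein on the chip. I will couple six twofold dilutions, from 1 µM to about 30 nM, checking that immobilised RU × ligand mass/protein mass predicts a usable response. Each surface gets both native substrate and a non-cleavable analogue whose stability I have confirmed by HPLC.

Then I will plot fitted KD against loading. If the native value descends to a plateau near a flat analogue line, that plateau goes in the table. If it is still descending when signal fails, I can only give an upper bound. A drifting analogue would send me looking for avidity or mass transport. Support for this mechanism is narrow and indirect, so my own controls must decide.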